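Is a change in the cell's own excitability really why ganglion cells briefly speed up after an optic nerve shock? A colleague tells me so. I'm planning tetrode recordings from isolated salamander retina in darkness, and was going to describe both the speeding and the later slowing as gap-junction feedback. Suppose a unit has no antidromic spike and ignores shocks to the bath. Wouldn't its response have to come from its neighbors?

Your colleague's explanation is possible, but it has not been demonstrated. What is known is that excitation usually survives blockers of coupling or inhibition, whereas suppression needs both. Altered intrinsic excitability could account for some of that, as could residual coupling or chemical excitation. Neither of your observations establishes input from neighbors, so you need to test the phases individually.

1. Leave about 5 mm of nerve and draw its tip into a suction electrode. In darkness, apply 100–200 bipolar pulses of 10–50 V, lasting 0.02–0.5 ms, at intervals of 1–1.5 seconds.

2. Keep units whose spontaneous rate exceeds 1 Hz, so that a decrease is visible. Allow for several tetrode placements, because only a minority qualify. Roughly a third of those show excitation and a fifth show suppression.

3. Set bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each bin's rate against the 320 ms before the shock, with 10,000 bootstrap resamples and a Bonferroni-corrected level of 0.05. Treat a first-bin increase as antidromic, bearing in mind that the artifact conceals the earliest milliseconds.

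4. Repeat on the same units during 100 µM meclofenamic acid. This is the comparison that matters most, so keep the tetrode still.

5. Separately, score both phases before and during 100 µM picrotoxin plus 1 µM strychnine to see which needs inhibition.

If suppression persists in meclofenamic acid, get independent evidence of the block before drawing conclusions. If both phases go while antidromic responses and spontaneous firing remain, consider coupling for both. If suppression alone goes, coupling is unlikely to be the whole explanation for excitation. Then confirm uncoupling and test glutamate blockers before adopting your colleague's account, and meanwhile describe the speeding as an effect of nerve stimulation.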